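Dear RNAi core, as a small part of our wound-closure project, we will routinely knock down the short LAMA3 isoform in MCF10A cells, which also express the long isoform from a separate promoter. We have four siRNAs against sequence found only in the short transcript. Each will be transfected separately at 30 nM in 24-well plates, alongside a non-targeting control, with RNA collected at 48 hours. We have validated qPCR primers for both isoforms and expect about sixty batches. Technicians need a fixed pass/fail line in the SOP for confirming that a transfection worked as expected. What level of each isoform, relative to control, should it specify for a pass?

Your two measurements answer different questions, which matters when a technician must accept or discard a batch. The short transcript is the direct target, so its loss reports successful delivery and silencing. MCF10A cells generally transfect well with siRNA, and a 70% reduction at 30 nM after 48 hours is a reasonable working requirement. Deposited laminin may persist longer than its message, but that does not affect an RNA check on transfection.

It would seem natural also to require the long isoform to stay near control. Your siRNAs have no intended site in it, and human cells lack the amplification machinery that spreads silencing into shared sequence, so direct loss is unlikely. However, escaping cleavage does not guarantee unchanged expression. The short isoform contributes to laminin-332, a major adhesion substrate for these cells, and depleting it could alter signalling to the long isoform's promoter. Having a separate promoter does not exclude that response. I cannot say that it happens here, but if it does, a narrow window around control would repeatedly reject your successful transfections.

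Would dropping that window conceal an off-target effect? Your four separate siRNAs provide a better way to judge this. A long-isoform change shared by all four would point towards a consequence of losing the short isoform, while a change peculiar to one would suggest a problem with that sequence. Neither would mean that delivery had failed, and repeating the batch would fix neither.

Specify a pass when the short isoform is at or below 30% of the same-batch non-targeting control, judged separately for each siRNA. Record the long isoform without a pass/fail limit, because there is a risk that successful knockdown shifts it indirectly. I am confident in this as a transfection check, though unsure whether the long isoform will actually move.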